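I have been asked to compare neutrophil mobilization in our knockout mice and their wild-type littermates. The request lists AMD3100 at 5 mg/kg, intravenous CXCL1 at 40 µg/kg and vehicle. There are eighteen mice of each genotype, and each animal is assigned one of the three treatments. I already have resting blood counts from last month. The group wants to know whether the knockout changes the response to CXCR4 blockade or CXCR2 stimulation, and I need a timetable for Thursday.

The usual approach is to inject everything at time zero, and its flaw appears when one mouse gets both drugs. At these doses, simultaneous AMD3100 and intravenous CXCL1 can rapidly kill even wild-type animals. For a combination, I would give AMD3100 first and CXCL1 20 minutes later, expecting a roughly additive rise. The evidence for that danger is thin and labs' results differ, so I would check the schedule in a few closely watched mice.

Here, though, each animal receives one treatment. The drugs never meet in the same mouse, and these doses are tolerated separately. I have nothing to stagger, so the ordinary timetable stands.

I will take a fresh baseline sample, give the assigned injection at time zero, and collect small samples at one, two and three hours. Vehicle controls will match the drug groups in route and handling. I will divide each absolute neutrophil count by that mouse's baseline, planning dilutions around an eightfold rise in drug-treated wild types. I will also report absolute counts, since a low knockout baseline would inflate the ratio.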